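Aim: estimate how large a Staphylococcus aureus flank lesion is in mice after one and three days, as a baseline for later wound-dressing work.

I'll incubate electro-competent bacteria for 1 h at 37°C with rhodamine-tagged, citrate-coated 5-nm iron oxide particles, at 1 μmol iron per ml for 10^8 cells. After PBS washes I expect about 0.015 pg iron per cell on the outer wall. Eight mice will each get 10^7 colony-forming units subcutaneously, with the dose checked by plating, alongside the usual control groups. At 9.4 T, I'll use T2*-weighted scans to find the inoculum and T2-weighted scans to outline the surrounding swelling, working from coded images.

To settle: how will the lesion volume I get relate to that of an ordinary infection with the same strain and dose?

If this baseline proved wrong despite correct plate counts and normal controls, the likeliest hidden cause would be the condition of the inoculum. Plating shows that bacteria can form colonies, but not how promptly they resume growth or withstand neutrophils. Competence preparation stresses cells, and surface particles could mask adhesins or alter opsonisation.

To change a lesion at one or three days, however, those effects would have to substantially reduce early survival or persist through growth. The cells receive no electrical pulse or genetic change, and the coating is diluted as they divide and build new wall. A short additional lag is plausible, but a lasting change in virulence is unlikely at this dose. The iron is also slight: 10^7 cells at 0.015 pg each carry about 0.15 µg, roughly the amount in the haemoglobin of a third of a microlitre of blood. Much of it will remain as oxide, so it is unlikely to feed the infection or inflame the tissue appreciably.

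The other candidate is the measurement itself. At 9.4 T, iron produces a T2* void larger than the deposit, and coding the images cannot remove that bias. It would matter if the void were used as the lesion boundary, but here it only locates the inoculum. A spin-echo T2-weighted sequence refocuses most of the static dephasing, and the outer edge of the swelling should lie mostly beyond the remaining signal loss. Any dark core should be included within that outline.

The lesion volume should therefore be about the same as that of an ordinary infection with the same strain and viable dose, at both one and three days, with any labelling effect probably smaller than the variation between mice. It is a reasonable baseline for the dressing work, reported as T2-defined lesion volume including oedema.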